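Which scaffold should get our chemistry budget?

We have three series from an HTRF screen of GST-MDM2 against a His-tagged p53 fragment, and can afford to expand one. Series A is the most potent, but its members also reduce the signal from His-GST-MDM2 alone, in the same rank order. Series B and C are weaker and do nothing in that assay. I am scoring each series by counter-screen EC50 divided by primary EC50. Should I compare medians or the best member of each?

Either score would put A last, although it might be your best MDM2-binding series. Both assays contain MDM2, so a single binding event could give a ratio near one and the same rank order. A ligand might, for example, change energy transfer between fusions paired through GST, though that explanation is unproven.

Postpone the choice until you have tested His-GST. Adjust His-GST-MDM2 to give the primary assay's signal, use His-GST at the same concentration with the same buffer and antibodies, and titrate members of each series in all three assays. Check the donor channel too.

If A suppresses His-GST near its primary potency, drop it. If His-GST stays flat, measure binding to GST-free MDM2 by SPR or thermophoresis, with B and C alongside. You need that measurement because the pattern has little validation, and compounds that aggregate or unfold MDM2 could also produce it.

Then fund the series with the best case from direct binding, loss of native p53 co-immunoprecipitation per unit of recovered MDM2, and cellular activity.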